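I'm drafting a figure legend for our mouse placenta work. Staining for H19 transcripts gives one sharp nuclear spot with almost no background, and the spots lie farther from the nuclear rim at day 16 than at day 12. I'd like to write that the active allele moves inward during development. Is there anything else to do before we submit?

You could be announcing gene movement when only the RNA's location differs. Even a sharp H19 spot can sit away from both alleles, and placenta needs its own check.

At both ages, develop the RNA signal with tyramide, then denature and probe the locus in another colour. Measure each spot's 3D distance to the nearest allele. If spots consistently fall within your resolution-based cutoff, roughly 1 µm, remeasure position from the tagged DNA. If many fall outside, abandon this tag. Meanwhile, write "H19 RNA focus" and state that allele position is undetermined.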